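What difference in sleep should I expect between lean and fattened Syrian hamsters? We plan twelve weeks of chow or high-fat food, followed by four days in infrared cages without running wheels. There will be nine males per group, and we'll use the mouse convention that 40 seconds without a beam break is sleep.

Best answer: You're exporting a threshold to subjects that differ in the very things it responds to, size and movement. Numbers exported like that keep describing the population they came from. In neuronal imaging, norms from an older calcium dye-like sensor predict peaks far larger than a faster successor gives, probably in part because the faster signal accumulates less.

Your convention describes lean mice, so I suspect it will understate any difference between your groups. I take that direction from obese mice, where EEG shows an hour or two of extra daily sleep and beam scoring can show none. Broader bodies may interrupt the beams with smaller movements, though that explanation is untested. Hamsters might behave differently, but a null wouldn't tell you that their sleep was unchanged.

Present your beam data as locomotor activity, and use EEG/EMG for the sleep question, since diet can move the two separately. Trying 20, 30 or 50 seconds is no substitute, as all of those fail for obese mice. To settle whether beams work in hamsters, record both signals together in each diet group and light phase. Beam-minus-EEG error should differ between groups by far less than the effect you hope to detect.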